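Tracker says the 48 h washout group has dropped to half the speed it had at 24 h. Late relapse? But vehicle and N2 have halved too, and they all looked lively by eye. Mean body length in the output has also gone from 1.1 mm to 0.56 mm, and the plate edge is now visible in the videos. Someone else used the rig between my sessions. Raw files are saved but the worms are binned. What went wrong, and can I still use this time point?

Almost certainly the camera was zoomed out or raised while the software kept your old calibration. That explains the plate edge and why length and speed halved in every group. It isn't evidence of relapse, and the time point should be usable.

1. Get the true scale from something of known size in the 48 h videos, such as the plate diameter, measured on an identical dish. If the rig hasn't been touched since, film a ruler at agar height before changing anything.
2. Check the frame rate and resolution in both sessions' files, since a frame rate mismatch would also distort speed.
3. Rerun the tracking with the new scale, adjusting pixel-based size and movement thresholds and masking the plate edge. Watch a few tracks to check that the smaller worms are followed properly.
4. Confirm that lengths return to about 1.1 mm and control speeds look normal, then compare washout with its same-day vehicle group.

Expect a correction of about twofold (1.1/0.56 is 1.96). If you can't recover the scale, use body lengths per second for both sessions. Fine posture measurements may suffer at the lower magnification, but speed should be fine.

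Note the recalibration in your methods, and film a ruler at the start of each future session.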